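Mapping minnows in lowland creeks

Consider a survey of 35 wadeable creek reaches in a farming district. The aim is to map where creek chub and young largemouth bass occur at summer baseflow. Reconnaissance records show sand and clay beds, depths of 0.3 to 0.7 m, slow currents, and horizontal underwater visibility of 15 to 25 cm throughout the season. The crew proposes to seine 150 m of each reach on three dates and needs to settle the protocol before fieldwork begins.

Before accepting a seine for open-water fishes, ask whether a snorkeler could see them. Where visibility is about 1 m or better, snorkeling often detects chub and bass two to three times as often as a small seine, possibly because fish that dodge a net remain in view. Netting such water can leave many occupied reaches blank on the map.

These creeks offer 25 cm of visibility at most. An observer could not identify a fish at arm's length, so there is no visual advantage to lose. Seining is the appropriate choice.

Carry out the three visits as proposed, covering all wadeable habitat with consistent effort. Record clarity, depth, velocity and temperature each time. Fit an occupancy model in which the logit of detection depends on species and these covariates. With per-visit detection p, three independent visits miss an occupied reach with probability (1 − p)³, which would be about 22% if p were 0.4. Examine the uncertainty in p, and add visits for any species still likely to be overlooked.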